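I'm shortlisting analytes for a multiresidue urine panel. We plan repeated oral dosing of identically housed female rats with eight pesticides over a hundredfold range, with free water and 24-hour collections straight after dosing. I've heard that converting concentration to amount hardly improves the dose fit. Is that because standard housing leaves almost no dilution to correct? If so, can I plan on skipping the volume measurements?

The effect is real in such rats. Expect most polar metabolites, organophosphate ones included, to gain only about 0.01 to 0.06 in R². Parent compounds and certain metabolites reportedly do worse after conversion.

Your explanation is possible, but it hasn't been established. Dilution might also matter without showing in the score, because across a hundredfold range linear R² depends heavily on the top groups. A small gain therefore can't tell you that volume is dispensable.

Volumes let you check each candidate. Express volume and amount per kilogram if the rats differ in weight. Should volume move with dose, present both concentration and amount. Otherwise, centre log concentration and log volume on their dose-group means and regress the former on the latter. Try amount first where the slope is clearly below −0.5, since conversion then cuts log-scale scatter, even if R² doesn't rise. Where the interval includes −0.5, run amount as a sensitivity analysis.

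Keep measuring volume, and shortlist on concentration by default, looking at rank correlation and separation of neighbouring doses alongside the linear fit.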